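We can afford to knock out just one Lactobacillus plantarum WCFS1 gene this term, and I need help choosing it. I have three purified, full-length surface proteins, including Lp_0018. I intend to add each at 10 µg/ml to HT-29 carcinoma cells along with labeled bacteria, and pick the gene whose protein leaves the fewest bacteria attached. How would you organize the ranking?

Counts of attached bacteria reflect any links an added protein creates as well as any it blocks. Full-length Lp_0018 binds both bacteria and carcinoma cells, lifting adhesion roughly ten- to thirtyfold at your dose, so your ranking would discard it.

Test all three proteins against each partner. For Lp_0018, remove the N-terminal region, verify that the remaining substrate-binding domain binds only host cells, and run it beside full-length protein and albumin, each at 10 µg/ml. Expect partial inhibition, and try another line if there is none. Choose your knockout using only competitors that leave bacteria unbound.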